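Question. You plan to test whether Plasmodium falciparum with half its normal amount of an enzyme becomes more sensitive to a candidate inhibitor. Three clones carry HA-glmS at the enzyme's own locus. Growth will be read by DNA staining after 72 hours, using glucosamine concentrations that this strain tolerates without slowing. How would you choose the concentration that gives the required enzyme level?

Model answer. Glucosamine toxicity is the obvious concern, but the doses are within the tolerated range. The harder matter is that the target is defined by normal cells and will be sought in engineered ones. Installing a control element can alter a gene's output before the control is used, so halving that output need not give half of normal.

If these clones started at twice the usual level, halving their HA signal would merely restore it, and ordinary inhibitor sensitivity could wrongly count against the enzyme as the target.

HA-glmS insertion can shift expression without glucosamine. The cause is unknown, and any shift here must be measured. I would titrate glucosamine on the clones and their unmodified parent, including untreated cultures, with three stage-matched biological replicates. Since the parent has no HA, I would quantify the enzyme with a native-protein antibody or targeted mass spectrometry. I would choose the dose leaving half the untreated parent's level, then test the inhibitor on parent and clones, each with and without that dose.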